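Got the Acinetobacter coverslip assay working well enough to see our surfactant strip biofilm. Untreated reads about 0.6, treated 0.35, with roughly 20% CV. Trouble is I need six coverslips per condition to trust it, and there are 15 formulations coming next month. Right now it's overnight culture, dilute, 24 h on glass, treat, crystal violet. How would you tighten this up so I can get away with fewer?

I'd work on getting a heavier, more even starting biofilm, then screen with three coverslips per formulation. At 20% CV, three will only pick out large effects, but near 10% they should comfortably resolve your current difference.

Start with the overnight. If you shake it, try about 24 hours standing still at 37°C, since static A. baumannii starters can give much more biofilm on glass from the same OD, leaving more room to measure removal. That won't necessarily lower your CV, so run one pilot comparing three shaken and three static starters of the same age, with any surface film vortexed in at harvest, at 24 and 48 hours of biofilm growth. Keep whichever gives the best separation relative to scatter, fix its age, volume and vessel for the whole screen, and inoculate each run from one batch at OD600 0.05.

Then control the geometry, because most biomass sits at the air-liquid line. Hold coverslips at the same angle and depth in a humidified box, and make sure the treatment covers the whole band. Wash with three identical dips, stain in 0.1% crystal violet for 15 minutes, rinse, dry, and extract in a fixed volume of 30% acetic acid. Use clean wells for staining and extraction so biofilm on the plastic isn't counted.

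Run those three coverslips on separate days with independent cultures, normalizing to three or four vehicle controls each day, then confirm the best few with six. Include cell-free blanks for each formulation, as surfactants can alter dye retention. If the scatter won't fall, screen on 96-well peg lids and save glass for the finalists.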